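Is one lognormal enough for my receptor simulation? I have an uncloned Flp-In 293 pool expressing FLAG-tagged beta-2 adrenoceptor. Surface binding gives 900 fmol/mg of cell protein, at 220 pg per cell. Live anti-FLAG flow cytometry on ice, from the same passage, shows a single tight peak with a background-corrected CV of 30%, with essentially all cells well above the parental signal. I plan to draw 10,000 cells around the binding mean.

Yes, go ahead. A single narrow curve misleads when someone infers it from Flp-In integration and antibiotic resistance alone, because certain receptors give pools containing both negative and very bright cells. Your cytometry settles that question. You have one tight positive peak, measured at the same passage and in the same compartment as the binding.

Your mean is M = 0.602 × 900 × 220, which comes to about 119,000 surface receptors per cell.

For a lognormal with a CV of 0.30, the log variance is σ² = ln(1 + 0.30²) = 0.0862, so σ is about 0.294. The log mean is μ = ln(M) − σ²/2, or about 11.645. Generate each cell as exp(μ + σz), where z is a standard normal random number.

After drawing your 10,000 cells, confirm that they average close to 119,000 and that their width and upper tail resemble your rescaled flow histogram. You have no reason to add a negative population or to sort these cells.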